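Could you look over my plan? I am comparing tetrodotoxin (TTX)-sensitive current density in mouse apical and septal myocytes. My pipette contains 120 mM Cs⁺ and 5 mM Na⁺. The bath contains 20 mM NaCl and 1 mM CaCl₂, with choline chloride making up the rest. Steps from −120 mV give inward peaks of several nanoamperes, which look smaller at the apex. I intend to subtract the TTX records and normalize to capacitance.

Your bath contains 20 mM Na⁺, so these nanoampere peaks are ordinary Na⁺ currents. Internal Cs⁺ causes trouble in a Na⁺-free bath, where its slight efflux through Na⁺ channels can cancel the tiny Ca²⁺ influx and an impermeant replacement is needed. Against your peaks that efflux is negligible. Keep your pipette solution and proceed as planned.

1. Use low-resistance pipettes and compensate series resistance, since voltage error is the main concern with large currents. Reject cells whose activation jumps abruptly between neighboring steps.
2. Begin recording at the same time after break-in for every cell, because Na⁺ channel gating drifts during dialysis.
3. Run the same voltage steps before and during TTX. Cardiac channels are relatively resistant, so use about 30 µM for nearly complete block.
4. Subtract the TTX traces from the controls and divide each peak by cell capacitance.
5. Compare whole current–voltage curves, accounting for cells that came from the same heart.

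If the apical curve remains smaller, report a lower Na⁺ current density there.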